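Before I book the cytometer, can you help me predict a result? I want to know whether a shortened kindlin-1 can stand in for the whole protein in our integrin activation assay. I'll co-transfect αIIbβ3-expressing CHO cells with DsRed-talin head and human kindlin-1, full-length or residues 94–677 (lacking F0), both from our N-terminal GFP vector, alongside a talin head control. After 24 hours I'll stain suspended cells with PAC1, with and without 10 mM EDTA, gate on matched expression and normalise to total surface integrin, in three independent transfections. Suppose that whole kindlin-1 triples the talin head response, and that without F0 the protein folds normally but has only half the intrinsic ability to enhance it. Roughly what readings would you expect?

I'll start with what PAC1 reports, which is binding to activated αIIbβ3 on the cell surface. EDTA abolishes that specific binding, so subtracting the EDTA tube removes sticking and background fluorescence. Dividing by surface integrin then stops extra receptor from looking like activation. If the shortened kindlin did nothing, I would see the talin head level, which already includes any help from the cells' own kindlin-2.

Could half the ability look like full ability? It could if both proteins were so abundant that the response reached a ceiling, either because all the integrin was active or because the multivalent PAC1 had saturated. But talin head alone usually activates only part of the pool in these cells, and matched expression gates let me compare at moderate levels. I have no particular reason to expect a ceiling to erase a twofold difference in enhancement, and the lower GFP gates in the same files would reveal any compression.

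I also wonder about GFP sitting next to F0, since a tag that disabled that domain would make the two constructs look alike. However, N-terminally tagged kindlins generally work in this assay, and the supposed tripling shows that the full-length fusion is active. With the truncation folding normally, matched GFP should mean comparable amounts of usable protein.

So, setting the corrected talin head reading to 1, I expect about 3 with full-length kindlin-1 and about 2 with residues 94–677. The whole protein adds two units, and half of that adds one. For illustration, with an EDTA background of 100 and equal surface integrin, raw readings might be 400, 1,000 and 700, with all the EDTA tubes near 100. The shortened protein should be a partial substitute, giving two-thirds of the full corrected signal and half of the enhancement.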